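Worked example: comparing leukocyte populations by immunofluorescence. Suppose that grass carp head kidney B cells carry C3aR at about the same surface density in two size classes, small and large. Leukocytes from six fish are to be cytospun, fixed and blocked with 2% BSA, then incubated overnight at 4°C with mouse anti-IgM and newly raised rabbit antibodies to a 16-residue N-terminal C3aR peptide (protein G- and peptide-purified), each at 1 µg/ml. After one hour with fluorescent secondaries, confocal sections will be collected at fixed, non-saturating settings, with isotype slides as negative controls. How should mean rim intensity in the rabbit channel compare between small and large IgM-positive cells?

Mean rim intensity should be about the same in small and large IgM-positive cells, giving a large-to-small ratio near 1.

A confocal section samples a thin band of membrane around the cell. Each pixel along that band reports the fluorophore in a small, fixed optical volume, so its brightness follows the number of receptors per unit of membrane area. A larger cell has a longer rim and more receptors altogether, but taking the mean divides out the extra length. If one cell has 1.5 times the diameter of another, it should have roughly 1.5 times the summed rim signal in an equatorial section and the same mean. Both classes are stained on the same slides and imaged at fixed, non-saturating settings, so they share the same conversion from receptor density to brightness.

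The point worth a thought is that the rabbit antibody is new, and an isotype slide cannot establish that it binds only C3aR. To create a size difference, however, an off-target antigen would have to be at the rim, contribute a substantial share of the signal, and differ in density between the two classes of B cell. Nothing here suggests that combination. Peptide purification enriches for antibodies to the intended sequence, 1 µg/ml is a modest concentration, and background shared by both classes would raise both readings together, leaving them equal. The N-terminus is also extracellular, so the epitope should be similarly accessible on both.

To make the comparison, outline the rim using the IgM channel, use the same band width at the middle of each cell, and subtract the isotype background. Average the cells within each size class for each fish, and compare the six pairs of values. Individual cells and fish will vary in brightness, but the paired differences should scatter around zero.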